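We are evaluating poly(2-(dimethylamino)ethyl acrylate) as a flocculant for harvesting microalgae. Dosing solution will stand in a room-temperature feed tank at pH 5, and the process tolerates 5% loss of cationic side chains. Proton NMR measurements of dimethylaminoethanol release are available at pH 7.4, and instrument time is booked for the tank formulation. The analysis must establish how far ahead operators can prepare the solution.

Release signals arise as side-chain esters hydrolyse, quickly for about a day and then more slowly. Acidifying from pH 7.4 to 5 slows these phases only about sevenfold and twentyfold, so dividing by the 250-fold hydroxide ratio would badly overstate tank life. We will instead measure the released fraction x at pH 5, repeatedly on day one and then daily for a week. Fitting −ln(1 − x) against time gives slopes k1 and k2, joined at t1. With B = 0.051 minus starting hydrolysis, the limit is B/k1, or t1 + (B − k1·t1)/k2 if B exceeds k1·t1.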